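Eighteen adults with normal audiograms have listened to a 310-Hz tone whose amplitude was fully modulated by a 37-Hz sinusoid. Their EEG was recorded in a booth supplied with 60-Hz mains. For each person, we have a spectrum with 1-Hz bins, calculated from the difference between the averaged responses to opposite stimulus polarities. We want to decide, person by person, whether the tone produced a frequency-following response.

Expand the stimulus, with carrier fc and modulation rate fm:

[1 + cos(2πfm·t)]cos(2πfc·t) = cos(2πfc·t) + ½cos[2π(fc − fm)t] + ½cos[2π(fc + fm)t].

Neurons can therefore follow 273, 310 or 347 Hz. Electrodes sum generators whose relative phases depend on frequency, so the carrier could cancel while a weaker sideband survives. Testing only 310 Hz would miss that listener.

None of these frequencies is a mains harmonic, so test all three at 0.05/3. Each power, divided by the mean of 20 neighboring noise bins, follows F(2, 40) under flat noise alone. Declare a response if any ratio exceeds 4.54.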